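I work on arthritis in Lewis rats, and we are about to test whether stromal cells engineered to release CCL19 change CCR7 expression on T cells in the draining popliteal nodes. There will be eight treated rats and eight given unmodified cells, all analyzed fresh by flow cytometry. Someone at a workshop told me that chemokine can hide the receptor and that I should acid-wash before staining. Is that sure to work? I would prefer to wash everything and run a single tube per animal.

No, it is not sure to work, so keep more than one tube per rat. In inflamed mouse lymph nodes supplied with extra CCL19 by transferred cells, bound ligand masks CCR7 from clone 4B12, and CD4+ and CD8+ T cells stain less. A brief acid wash largely removes the difference from controls. Results differ between labs, and for rat cells with your antibody you should treat masking as possible but unproven. Build the check into the experiment.

1. Divide each fresh suspension into two equal aliquots.
2. Wash one briefly in 0.2 M acetic acid with NaCl to release bound ligand. The salt is given as 0.5 mM for this method, whereas 0.5 M is conventional, so confirm it against an established stripping protocol. Time and temperature are untuned, and 15–60 seconds on ice is the first thing to try.
3. Give the other a neutral mock wash with identical timing and spins. This matters because CCL19 also internalizes CCR7, and recycling during handling could restore some signal without any stripping.
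4. Return both to neutral buffer, and block Fc receptors for 10 minutes at room temperature.
5. Stain for CD4, CD8 and CCR7, with isotype controls. Record viability, cell recovery and the CD4 and CD8 signals, since the wash's effects on them are unsettled.
6. Compare the percentage of CCR7-positive cells between groups under each condition. Shorten the wash if it lowers the control rats' staining.

Your single washed tube could not reveal masking, and a single unwashed tube could make occupied receptor look like lost receptor. If masking occurs in your rats, expect acid to raise the treated group toward the controls while the mock wash leaves it dim, and report that pattern as masking. Plan on 32 aliquots plus staining controls, and present both comparisons before making any claim about expression.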